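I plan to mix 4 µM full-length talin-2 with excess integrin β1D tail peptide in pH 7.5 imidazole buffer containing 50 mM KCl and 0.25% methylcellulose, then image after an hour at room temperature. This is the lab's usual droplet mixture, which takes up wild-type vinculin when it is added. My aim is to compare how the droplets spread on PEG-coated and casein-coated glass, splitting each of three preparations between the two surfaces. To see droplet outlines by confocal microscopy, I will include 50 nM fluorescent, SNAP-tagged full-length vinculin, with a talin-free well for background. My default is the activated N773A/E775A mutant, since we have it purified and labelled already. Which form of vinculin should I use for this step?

Vinculin serves here only to outline droplets, so what matters is whether the activated mutant would mark them without distorting the comparison between coatings. Its weakened autoinhibition lets it bind talin more readily than wild type, and in sufficient amounts it could promote condensation or stiffen the droplets, either of which could alter spreading.

The amounts make that unlikely. At 50 nM against 4 µM, there is one vinculin per 80 talins, and each talin has about eleven potential vinculin-binding sites. Enrichment in the droplets could raise that ratio, but even if only a tenth of the talin condensed and captured all the vinculin, there would be one per eight talins, occupying about 1% of the potential sites. The tracer would run out long before it could activate or bridge most of the talin, whereas the integrin peptide is in excess. The usual mixture also forms droplets without vinculin, so their existence does not depend on the label. A small change in material properties remains possible, but splitting each preparation puts droplets of the same composition on both surfaces.

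The next concern is whether the outlines will be visible. These droplets take up wild-type vinculin, and the mutations favour talin binding while leaving the talin-binding domain intact, so I expect the mutant to enter too. A concentration of 50 nM is readily detectable by confocal microscopy, especially once enriched. Tight binding might favour the rim of a droplet, but that would still show its outline.

The more open mutant could also stick differently to PEG and casein, producing a fluorescent film that resembles spreading. However, adsorbed tracer would lie at the glass, while a droplet's profile extends above it, and the talin-free well provides a check on fluorescence unrelated to droplets. The same low abundance makes the tracer an unlikely rival to talin and peptide in setting adhesion.

Wild type would matter if the aim were to learn how autoinhibited vinculin is recruited, but no such claim is being made. Preparing and labelling it would add work with little expected benefit to this comparison. Use the labelled N773A/E775A mutant at 50 nM and proceed as planned.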